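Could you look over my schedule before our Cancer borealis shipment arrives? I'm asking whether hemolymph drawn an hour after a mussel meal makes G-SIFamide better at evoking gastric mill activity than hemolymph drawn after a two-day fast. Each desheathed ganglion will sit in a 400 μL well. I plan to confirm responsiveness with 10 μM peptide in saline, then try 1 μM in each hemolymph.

Move that positive control to separate ganglia, and randomize the others to just one hemolymph type. Either 10 μM in saline or 1 μM in hemolymph leaves the gastric mill largely unresponsive to the peptide for hours, so your opening check would spoil both tests. Don't count on washing to help, or on pyloric acceleration to prove recovery, because that response is spared.

After cutting descending inputs, allow 30 minutes of rest. Give 15 minutes of saline and 15 of 1 μM peptide in saline, which does not detectably desensitize. Superfuse for 60–90 minutes. Follow with 15 minutes of fresh, chilled hemolymph, then go straight to 15 minutes of the same hemolymph freshly spiked with 1 μM peptide. Exchange the well three times per solution, treating controls alike because it warms.

Let inferior cardiac bursts of at least a second, with pyloric interruptions and coordinated gastric firing, define the rhythm, since dorsal gastric timing is unreliable. Skip minute one, score four 200-second segments, and compare rhythmic fractions and long burst counts. Your sample size is the number of ganglia.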